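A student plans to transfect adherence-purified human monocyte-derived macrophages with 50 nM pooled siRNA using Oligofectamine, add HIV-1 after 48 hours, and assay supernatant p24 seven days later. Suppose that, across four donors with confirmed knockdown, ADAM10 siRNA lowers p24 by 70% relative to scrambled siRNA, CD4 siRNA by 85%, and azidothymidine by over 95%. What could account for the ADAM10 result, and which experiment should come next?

Supernatant p24 after seven days reflects both the number of healthy macrophages and their ability to support successive rounds of infection. Azidothymidine shows that nearly all the signal requires replication, so leftover inoculum contributes little, and CD4 siRNA shows that silencing can restrict infection in these cultures.

Cell damage deserves consideration first. Oligofectamine can stress membranes, while low-serum transfection medium and washing can dislodge cells. However, scrambled wells receive the same treatment, as well as the same activating plastic surface and any lymphocytes left after adherence. Damage would have to be specific to the ADAM10 pool and remove or disable much of the culture to explain a 70% fall. ADAM10 does cleave adhesion molecules, but losses on that scale are unlikely in these robust, nondividing cells and should be visible under the microscope.

The RNA itself is less perfectly controlled. Particular sequences can silence unintended transcripts or stimulate endosomal RNA sensors, inducing antiviral interferon. Such effects could recur in every donor, and confirmed knockdown does not exclude them. Pooling dilutes each sequence, however, and nothing here points to an interferon response, so this remains a secondary explanation that is easy to check.

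The likeliest reading is that ADAM10 supports HIV-1 replication in macrophages, through its protease activity or another function, at a step that p24 cannot identify. The next experiment should locate that step in a single round of infection, measuring late reverse transcripts, 2-LTR circles and integrated provirus per cell at about 48 to 72 hours. It should use two individual siRNAs, with viability and an interferon-stimulated transcript measured alongside. Fewer reverse transcripts would implicate entry or reverse transcription. Normal transcripts with fewer circles and proviruses would implicate nuclear import, while preserved circles with fewer proviruses would implicate integration. Normal integration would point to expression, assembly or release.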